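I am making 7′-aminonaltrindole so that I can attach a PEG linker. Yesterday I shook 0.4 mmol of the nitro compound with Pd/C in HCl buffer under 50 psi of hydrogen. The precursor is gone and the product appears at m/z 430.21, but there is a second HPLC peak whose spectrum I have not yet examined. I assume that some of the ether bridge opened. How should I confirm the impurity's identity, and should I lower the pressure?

Look for chlorination before changing the pressure. In HCl, this reduction can put chlorine on the product, probably on its phenol ring. Examine the second peak in positive mode. Bridge opening gives 432.23, whereas the monochlorinated amine gives 464.17 and 466.17 together at roughly three to one. The evidence for this side reaction is only qualitative, so measure how much you have. If the pair is present, remove that compound before attaching PEG, because its amine also couples. Next time, start with the free base and use acetic acid instead of HCl.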